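If one wholemeal shows twice the resistant starch of another, you might credit the wheat. But the assay counts whatever survives digestion, and two identically labelled amylase lots can produce that gap from a single flour, possibly because something in wholemeal hinders one of them. A label fixes only some of a product's properties, and an experiment may respond to the rest.

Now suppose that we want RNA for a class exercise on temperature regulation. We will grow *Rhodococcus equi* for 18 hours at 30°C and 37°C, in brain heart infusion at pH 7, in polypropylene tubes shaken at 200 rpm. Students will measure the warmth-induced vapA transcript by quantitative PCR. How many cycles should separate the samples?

Again we are trusting a manufactured item on its description, and whatever that description omits will be read as biology. Our amylase is the tube, and our flour is the culture. Starch can't tell us the direction of the error, but for this bacterium it is known: some plastic raises vapA mRNA about seventyfold at 30°C, for reasons unknown. The students could see two cycles where there should be eight, and decide that temperature hardly matters.

So plastic can switch on a gene that cool growth should keep off, and since lots differ, we can't predict this gap. Grow starters and both sets of cultures in glass, and expect roughly eight cycles. Admit a plastic lot only after several of its tubes match glass at 30°C.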